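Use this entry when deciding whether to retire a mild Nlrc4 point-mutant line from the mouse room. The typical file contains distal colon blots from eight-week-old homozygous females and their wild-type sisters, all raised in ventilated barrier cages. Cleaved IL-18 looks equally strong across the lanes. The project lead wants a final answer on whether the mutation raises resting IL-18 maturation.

1. Keep the line for now. Gut commensals induce enough IL-18 to drown out mild overactivity, even between sisters.
2. Rederive it germ-free, because wild-type IL-18 then almost vanishes while mutation-driven cleavage can continue.
3. Blot both genotypes beside matched barrier groups, since some phenotypes may require microbes.
4. Subtract the barrier mutant-minus-wild-type difference in cleaved IL-18 from the germ-free difference. A convincingly positive result suggests that the microbiota hid the effect.
5. Verify that germ-free wild types read far below barrier wild types, because experience with this approach is still sparse.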